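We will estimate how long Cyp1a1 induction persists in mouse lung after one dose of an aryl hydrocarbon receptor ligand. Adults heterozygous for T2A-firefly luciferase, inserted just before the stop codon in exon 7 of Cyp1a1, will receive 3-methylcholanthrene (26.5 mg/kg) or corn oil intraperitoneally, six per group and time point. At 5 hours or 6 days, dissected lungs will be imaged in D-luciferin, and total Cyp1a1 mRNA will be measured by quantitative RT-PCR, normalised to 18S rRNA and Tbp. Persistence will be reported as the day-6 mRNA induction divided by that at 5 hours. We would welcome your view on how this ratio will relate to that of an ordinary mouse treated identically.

A T2A insertion before the stop codon leaves Cyp1a1 under its own promoter and receptor-responsive enhancers. One transcript yields both CYP1A1 and luciferase as separate proteins, and the second allele is untouched. Because persistence is measured from mRNA, luciferase stability and luciferin delivery do not enter the calculation.

The short peptide left on CYP1A1 could conceivably reduce its activity and prolong induction by slowing 3-methylcholanthrene clearance. However, these mice retain one normal allele, as well as CYP1A2 and CYP1B1, and slow release of this very lipophilic ligand from oil and fat should largely govern late exposure. A large shift is unlikely. Any constant difference in the tagged transcript's abundance also largely cancels when induction is calculated against oil controls and then compared across times.

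The ratio should therefore be about the same as in an ordinary mouse of the same background, within the scatter expected from six animals per group. It is a reasonable estimate of normal persistence in the lung.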